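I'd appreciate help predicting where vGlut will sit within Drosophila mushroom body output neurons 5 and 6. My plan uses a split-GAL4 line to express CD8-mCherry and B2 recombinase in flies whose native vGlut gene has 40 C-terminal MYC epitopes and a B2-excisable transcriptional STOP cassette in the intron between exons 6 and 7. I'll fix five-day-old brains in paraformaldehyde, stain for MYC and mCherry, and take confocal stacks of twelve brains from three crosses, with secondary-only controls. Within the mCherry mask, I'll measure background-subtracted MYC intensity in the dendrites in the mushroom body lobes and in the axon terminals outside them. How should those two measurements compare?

Let's follow the tag from the gene. B2 excises the STOP cassette in the driver's cells, leaving a small recombination site in an intron that is spliced away. The native promoter still controls expression, and since MBON-5 and MBON-6 are glutamatergic, we expect them to make tagged vGlut.

Could other neurons make it too, by reading through or splicing out the cassette? Forty epitopes would make a leak easier to see, and secondary-only controls wouldn't reveal it. However, transcripts terminated in the cassette never reach the C-terminal tag, and we count only signal inside the mCherry mask. To erase the contrast, leakage from neighbours would have to rival full expression in vesicle-packed boutons after background subtraction. That is unlikely, and a no-recombinase sibling would confirm it.

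Next, the protein passes through the ER and Golgi, where a little may remain in the soma, outside both measured regions. Most travels down the axon and accumulates in synaptic vesicles, which recycle locally. Dendrites have no comparable vesicle pool. Fixation holds this membrane protein in place, and its cytoplasmic tag is accessible after permeabilisation.

Finally, we turn the image into numbers. CD8-mCherry marks both axons and dendrites, and these particular neurons also send axons back into the lobes: MBON-5 from γ4 to γ1 and γ2, and MBON-6 from β1 to the α lobe. Pooling all the lobe signal would therefore count some terminals as dendrites and shrink the contrast. Drawing the dendritic regions in γ4 and β1 avoids that.

We should find MYC intensity much higher in the axon terminals outside the lobes, where it will be punctate, with the dendrites at or near background. Any bright puncta along the axonal branches within the lobes would fit the same presynaptic localisation.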